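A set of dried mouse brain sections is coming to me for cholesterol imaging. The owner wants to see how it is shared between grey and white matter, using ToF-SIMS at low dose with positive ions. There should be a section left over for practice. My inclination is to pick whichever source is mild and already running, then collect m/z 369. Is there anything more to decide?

Yes, because it matters which mild source that is. If it is 70 keV Ar/CO2, I will get weaker cholesterol signal in both tissues than with 40 keV C60, despite breaking fewer molecules, and the cerebellar grey matter will look nearly empty. The owner could easily mistake that for biology.

I can't count on C60 to rescue it, since some laboratories see grey matter with it and others hardly do. Water clusters show both tissues and represent their proportions more faithfully, which is exactly what I am being asked for.

So I want the CO2-doped water beam at 70 keV, about 20,000 molecules to a cluster, and about 1e12 ions/cm². On the practice section, I will give neighbouring fresh bits of cortex equal doses of water or our usual beam, all in positive mode. If water wins by far more than the bits differ among themselves, our usual beam is undercounting grey-matter cholesterol. I will schedule the changeover to water before the slides arrive.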